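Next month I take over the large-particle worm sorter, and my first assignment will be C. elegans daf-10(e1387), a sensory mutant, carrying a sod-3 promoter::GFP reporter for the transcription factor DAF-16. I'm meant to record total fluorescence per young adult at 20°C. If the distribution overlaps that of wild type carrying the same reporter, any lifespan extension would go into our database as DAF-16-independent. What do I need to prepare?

The whole classification rests on sod-3, summed over the body of a young daf-10 animal. With the m79 allele at 20°C, whole-worm sod-3 and mtl-1 mRNAs don't increase in young adults, even though most of the extended life depends on DAF-16. I have a different allele and a fluorescent readout, so that result isn't a given here. If it carries over, though, sorting thousands of worms would just make me confident in a wrong entry.

The main thing to prepare is a cross to the null allele daf-16(mu86). I'll follow survival in wild type, e1387, mu86 and the double, on the same food at the same temperature. Then I'll work out the percentage by which e1387 outlives wild type, and the percentage by which the double outlives mu86. Equal extensions support independence. A diminished or absent extension in the null means that some or all of it needs DAF-16, whether or not its activity has increased.

I'll log fluorescence as reporter expression and fill in the dependence field from the survival comparison.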